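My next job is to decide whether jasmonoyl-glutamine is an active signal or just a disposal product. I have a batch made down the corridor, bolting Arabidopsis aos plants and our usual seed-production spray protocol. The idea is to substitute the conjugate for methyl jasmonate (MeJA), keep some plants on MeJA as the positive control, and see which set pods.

The candidate is a conjugate, but my only positive control is the volatile methyl ester. That matters because MeJA dependably rescues aos, while a spray of homemade jasmonoyl-isoleucine (JA-Ile), the active hormone itself, yields next to no pods despite showing up in flower extracts. Sterile plants alone could never justify calling my compound a disposal product.

I will add JA-Ile on day one, with route, vehicle, dose and schedule identical to the glutamine treatment. Without reproducible rescue in that group, I will log a podless result as inconclusive.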